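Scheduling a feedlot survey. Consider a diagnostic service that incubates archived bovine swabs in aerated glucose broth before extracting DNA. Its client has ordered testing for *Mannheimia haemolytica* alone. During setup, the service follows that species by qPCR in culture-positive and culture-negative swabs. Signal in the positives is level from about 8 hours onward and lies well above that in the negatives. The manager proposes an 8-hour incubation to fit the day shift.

A hasty harvest understates late growers when its timing is borrowed from total 16S or from a faster species. *Histophilus somni*, for example, may need around 14 hours, so a panel containing it requires a curve for each target in known-positive swabs. Here, however, *M. haemolytica* is the only target, and the plateau was measured with its own assay in positive samples. No later organism needs to be caught. The service should adopt the 8-hour incubation, pellet the broth and extract as planned, with its usual controls.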